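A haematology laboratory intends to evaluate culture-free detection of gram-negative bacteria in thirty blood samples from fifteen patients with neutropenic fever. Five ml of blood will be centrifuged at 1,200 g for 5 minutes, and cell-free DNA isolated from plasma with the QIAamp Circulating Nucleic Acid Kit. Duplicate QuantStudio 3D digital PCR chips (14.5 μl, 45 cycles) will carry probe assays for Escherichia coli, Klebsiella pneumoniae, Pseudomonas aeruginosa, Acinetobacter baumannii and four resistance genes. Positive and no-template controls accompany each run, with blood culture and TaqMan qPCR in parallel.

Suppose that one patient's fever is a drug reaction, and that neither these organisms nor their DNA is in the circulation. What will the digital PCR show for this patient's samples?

With no target in the circulation, any signal would have to come from human DNA or from the procedure. A single short spin leaves some cellular material in plasma, and human DNA will dominate the extract. However, a false signal requires both primers and the probe to recognise an unintended sequence. That is unlikely with properly designed bacterial assays, and the DNA in a few microlitres of plasma extract should be far too little to overload a chip.

Trace bacterial DNA deserves more thought. Recombinant polymerase can carry E. coli DNA, and columns or sampling can add environmental DNA. This is a serious problem for universal 16S assays, but your probes recognise only four species and four genes, so most skin and reagent contaminants will be invisible. Together with occasional fluorescence artefacts, I would roughly expect zero to a few positive wells among up to 20,000, most plausibly for E. coli. Running 45 cycles does not increase the number of wells that contained a template. Such counts would mislead if any single bright well were called positive, but imitating a convincing infection would take a reproducible excess over background on both chips, which is less likely. The no-template controls will reveal master mix contamination. They do not cover extraction, so uninfected plasma taken through the same kit is the best basis for each assay's threshold, especially before interpreting very weak positives.

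This patient's samples should therefore read negative for all four organisms and all four resistance genes, with either no positive wells or a few at background level. The positive controls should amplify normally, and blood culture and qPCR should also be negative. An isolated weak signal would warrant a fresh extraction before being reported. The negative result would mean that these targets were not detected, and the diagnosis of drug fever would still rest on clinical grounds.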